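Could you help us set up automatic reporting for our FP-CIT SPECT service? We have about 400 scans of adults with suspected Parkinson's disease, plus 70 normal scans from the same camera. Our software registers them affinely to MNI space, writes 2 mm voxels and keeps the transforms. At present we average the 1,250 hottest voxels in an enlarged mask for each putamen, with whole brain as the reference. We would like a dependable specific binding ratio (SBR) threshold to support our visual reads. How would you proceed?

The most valuable change is to let the number of voxels vary with each scan's registration. Striatal volume increases only as roughly intracranial volume^0.4, whereas an affine transform compensates for head volume in full. Small-headed patients are left with oversized striata, so your 1,250 voxels cover only the hottest core and early disease can look normal. Large-headed patients read too low. I would work in this order.

1. Obtain the matrix A that takes native millimeters to template millimeters. Remove any voxel-size factors, and invert it if it was saved the other way round. Compute DET = |det(A[:3,:3])|.

2. Confirm that smaller heads have larger DET, because a reversed matrix would worsen the bias. For MNI space, expect about 1.4, with extremes near 0.9 and 2.0.

3. Use N = round(1250 × DET^0.6) on each side. This is the essential step, since registered striatal volume also grows as DET^0.6. A typical patient needs about 1,530 voxels, and DET = 2.0 needs about 1,900. Your masks must be comfortably larger than your highest count.

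4. Calculate SBR = (mean of the N hottest voxels / whole-brain uptake) − 1, and keep the lower side for classification.

5. Reprocess your normal scans and derive the threshold from them. Normal values will be roughly 10% lower, so retire any earlier cutoff.

6. Regress normal SBR on DET with the old and new counts. The positive relationship should weaken but persist. Check also that the normal range tightens and stands further apart from visually reduced scans.

Those checks matter because the evidence is limited to one camera, and the exponent, taken from whole-striatum MRI in older adults, may undercorrect the putamen. Expect a modest gain overall, with better sensitivity and perhaps slightly lower specificity.

If you later collect a large normal database on this camera, you could instead adjust fixed-count values as SBR − μ × (DET − mean DET), using that database's slope μ and mean. For now, I would scale the count, which needs no fitted slope.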